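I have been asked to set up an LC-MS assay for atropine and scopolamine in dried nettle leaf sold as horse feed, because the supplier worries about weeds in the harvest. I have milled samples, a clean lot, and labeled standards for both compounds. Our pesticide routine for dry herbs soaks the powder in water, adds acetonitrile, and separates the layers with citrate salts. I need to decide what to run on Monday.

Before I copy that routine, where will my analytes end up? Both are bases, with pKa values near 9.8 and 7.6. Citrate holds the pH around 5 to 5.5, so both will be over 99% protonated. Soaking gives them an aqueous layer to stay in, and I throw that layer away. This is probably why water markedly lowers their signal in spiked tea. I will therefore start with acetonitrile alone and a long shake.

I will add the labeled standards to 2.5 g of dry powder, pour in 20 mL of acetonitrile, vortex for one minute and shake for 30 minutes. Next comes about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate (4:1:1:0.5), another minute of vortexing, and five minutes at about 3,600 × g. I will clean 6 mL with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, then spin again. Finally, I will evaporate 5 mL under nitrogen at 40 °C, redissolve it in 250 µL of methanol and filter.

The evidence for skipping water is thin, and nettle may behave differently from tea, so I need a soaked version alongside, with the same acetonitrile volume. For each version I will spike the clean lot before extraction (A) and afterward (B), and inject an equivalent solvent standard (C). From raw areas, A/B gives absolute recovery, and B/C below one shows suppression. Corrected recoveries cannot settle this, because the labeled compounds get lost along with the analytes. Water goes back in only if my comparison favors it.

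One worry remains. Alkaloids inside weed fragments may come out less easily than a spike. Before reporting, I will extract a naturally contaminated lot both my way and with acidified aqueous methanol, and see whether they agree.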